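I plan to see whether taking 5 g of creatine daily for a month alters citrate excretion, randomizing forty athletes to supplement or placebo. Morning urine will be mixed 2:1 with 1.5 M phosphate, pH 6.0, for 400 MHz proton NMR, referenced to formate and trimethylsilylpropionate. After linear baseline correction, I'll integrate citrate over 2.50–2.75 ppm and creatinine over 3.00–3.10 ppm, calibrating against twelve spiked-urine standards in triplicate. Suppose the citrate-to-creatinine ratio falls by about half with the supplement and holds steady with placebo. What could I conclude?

Your 3.00–3.10 ppm window catches creatine's methyl singlet, near 3.03 ppm, as well as creatinine's, and both have three protons. Ordinarily urinary creatine is minor, but once muscle stores approach saturation, much of a 5 g dose is excreted unchanged. That could be roughly 2–4 g a day, or 15–30 mmol, against roughly 15 mmol of creatinine. The share in morning urine depends on when they take it, but the integral could easily double, halving your ratio with no change in citrate. True creatinine output will probably rise a little too, pushing the same way. Placebo won't control for this, since only one arm has the extra creatine, and spiked standards won't separate the signals.

So you couldn't conclude that citrate excretion fell. I'd go back to the spectra and fit the two singlets separately, checking against the better separated methylene peaks, creatine near 3.93 ppm and creatinine near 4.1. Since the supplement also affects the true denominator, I'd make citrate output in 24-hour collections the endpoint.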